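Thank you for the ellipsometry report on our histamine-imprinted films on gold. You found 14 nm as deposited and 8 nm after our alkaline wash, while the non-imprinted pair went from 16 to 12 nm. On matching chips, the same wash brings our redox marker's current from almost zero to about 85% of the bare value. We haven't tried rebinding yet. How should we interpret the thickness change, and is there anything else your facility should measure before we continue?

The change probably reflects polymer loss or compaction more than histamine removal, because the non-imprinted film also lost 4 nm. The extra 2 nm could mean a less robust imprinted film, but may be within chip variation and fitting error.

The 85% recovery is the bigger concern. With 8 nm remaining, it suggests that the washed film barely hinders your marker, so binding might barely change the current. Pores or defects can cause this, but so can the choice of marker.

We would suggest three measurements:

1. AFM with a scratch step, before and after washing, would check the thickness and reveal larger pinholes or bare patches.
2. Ellipsometry at several spots after a second and third wash would show whether the loss stops.
3. Ellipsometry in buffer would reveal swelling that dry measurements miss.

You needn't wait for these. If your marker is ferrocenedimethanol or hexaammineruthenium, run ferricyanide alongside it, as a thin washed film may still hinder ferricyanide, particularly if the polymer is anionic. Measure a washed non-imprinted chip too, since similar recovery there means the wash opens the polymer itself. Then try rebinding on both films alongside a buffer blank, and keep the marker with the largest fractional drop beyond the control's. If the current hardly moves, use a shorter or milder wash that leaves the control blocking, and check binding by SPR or QCM before abandoning the recipe.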